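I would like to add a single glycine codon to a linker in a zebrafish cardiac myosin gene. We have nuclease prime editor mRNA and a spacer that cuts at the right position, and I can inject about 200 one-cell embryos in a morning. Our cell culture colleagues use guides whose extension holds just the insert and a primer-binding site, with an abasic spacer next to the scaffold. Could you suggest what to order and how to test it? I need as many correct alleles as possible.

The usual approach is to borrow that armless guide, called a springRNA, but it leaves the insert's second junction to end joining, which often repairs it imprecisely. The abasic spacer reduces copying of the scaffold into the genome. In embryos, unlike cultured human cells, this brings no detectable gain in exact insertions.

Order a pegRNA with a short homology arm instead. Expect several times more exact alleles, probably because the arm anneals across the break and sets that junction.

1. Directly after the scaffold, put a homology template of about 13 nt. This is the reverse complement of the PAM-containing strand immediately downstream of the cut.
2. Follow it with the reverse complement of your glycine codon.
3. Finish with a primer-binding site of 10–13 nt, the reverse complement of the same strand immediately upstream of the cut. Start with these lengths, since longer extensions can perform worse.
4. Buy the guide as end-protected synthetic RNA. Your editor mRNA is suitable, because for three bases it gives about the same yield as ribonucleoprotein, with fewer indels.
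5. Inject at the one-cell stage and incubate at 32°C.
6. Sequence amplicons from about ten individual embryos per design. Sort the reads into exact, imprecise-insertion, indel-only and unedited classes.
7. Calculate yield as exact reads over all reads, and precision as exact reads over edited reads. Choose your guide and animal numbers by yield. Precision can climb simply because faulty edits become rarer.
8. Raise fish from the best design, measure germline transmission separately, and sequence their offspring.

This advice rests on few loci, and a modest abasic benefit remains possible. You can check by including armless guides with and without the spacer in your pilot. If avoiding indels becomes your priority, use the nickase editor PE2, which is cleaner but usually inserts less efficiently.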